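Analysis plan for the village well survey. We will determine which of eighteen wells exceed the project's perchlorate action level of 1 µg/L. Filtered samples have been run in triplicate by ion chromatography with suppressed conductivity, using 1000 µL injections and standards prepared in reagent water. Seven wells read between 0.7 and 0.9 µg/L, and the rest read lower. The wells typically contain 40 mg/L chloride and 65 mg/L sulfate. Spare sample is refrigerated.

These readings arise from a small perchlorate peak riding on the tail of the major anions, which the standards lack. Near 1 µg/L, distortion can remove 30–50% of the measured area, with greater losses at larger volumes and lower concentrations. Triplicates all share that bias, so the seven wells cannot yet pass.

We will spike similar perchlorate-free water at 1 and 5 µg/L and inject 500, 750 and 1000 µL. Recovery is its response divided by that of an equal reagent-water standard. Other laboratories report mixed results, so this check will establish whether our system is affected.

Each existing reading will be divided by the low spike's recovery at 1000 µL, because the high spike may understate the loss. Estimates above 1 µg/L will be reported as probable exceedances awaiting confirmation.

Reruns will use a sufficiently sensitive volume giving 85–115% recovery. Failing that, we will use barium/silver/hydrogen-form cartridges, treating blanks and low spikes alike and validating the reporting limit. Matrix-matched calibration or mass spectrometry will settle borderline wells.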